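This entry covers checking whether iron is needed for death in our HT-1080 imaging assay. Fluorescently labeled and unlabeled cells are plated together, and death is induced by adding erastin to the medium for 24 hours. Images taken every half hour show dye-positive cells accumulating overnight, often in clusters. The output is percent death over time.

Deferoxamine can miss iron dependence after rapid, light-driven GPX4 degradation, which calls for permeable 2,2′-bipyridyl. Erastin acts over many hours, so ordinary deferoxamine treatment is appropriate here.

1. Add 100 µM deferoxamine with the erastin and leave it in, giving it time to act.
2. Include vehicle, erastin-only and chelator-only wells to distinguish protection from toxicity.
3. Compare the death curves, because reduced death supports an iron requirement.
4. Confirm protection in your own cells alongside 3–5 µM ferrostatin-1, since chelator results vary from lab to lab.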